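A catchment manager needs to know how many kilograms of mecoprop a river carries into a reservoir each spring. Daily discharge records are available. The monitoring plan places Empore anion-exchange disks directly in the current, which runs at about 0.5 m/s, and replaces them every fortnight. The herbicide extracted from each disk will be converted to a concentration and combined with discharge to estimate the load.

Change the exposure plan before estimating any load. In fast water, bare disks can start losing structural integrity after about a week, leaving fortnight-old samples difficult to process at all. Reserve them for screening over one to four days. That lifetime is uncertain, so test spares locally before attempting longer.

For loads, add a 0.2 µm polyethersulfone membrane and calibrate the assembly. Set replacement intervals within mecoprop's linear uptake period, because some herbicides reach half of equilibrium in six days even on covered disks. Overrunning that period understates steady concentrations, and therefore loads.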